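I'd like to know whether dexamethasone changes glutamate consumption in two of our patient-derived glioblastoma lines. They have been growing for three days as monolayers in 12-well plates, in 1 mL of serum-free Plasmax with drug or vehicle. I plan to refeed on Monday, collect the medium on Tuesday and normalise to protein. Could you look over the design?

Move your main sampling to Monday. These cultures can exhaust Plasmax's roughly 100 µM glutamate within 3 hours, so by Tuesday both groups may simply have consumed everything supplied.

Take medium at 0, 0.5, 1, 2, 3, 6 and 24 hours, alongside cell-free blanks. Fit only the early, linear, blank-corrected decline, well above the detection limit. Compare treatments in nmol per hour per mg, calculated as µM lost per hour × mL ÷ mg of protein. Experience elsewhere is mixed, so let your own curves establish the usable window.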